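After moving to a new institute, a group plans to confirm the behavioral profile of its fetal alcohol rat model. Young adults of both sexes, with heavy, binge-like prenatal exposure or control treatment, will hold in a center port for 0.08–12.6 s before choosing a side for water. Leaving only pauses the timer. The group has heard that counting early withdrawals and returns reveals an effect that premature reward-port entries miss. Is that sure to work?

**1. Does counting withdrawals reveal an otherwise missed effect?**

Yes. With this exposure and these task rules, rats of both sexes withdraw and return about a third to a half more often than controls when holds exceed 4 s. Premature entries show no clear rise, so scoring only entries misses the effect. That is established for one strain and may extend to others. If the move involves changing strain, the group should treat the pattern as something to check.

**2. How should the group score the sessions?**

Most importantly, it should declare withdrawals and entries as two main outcomes before testing. After discarding correction trials, it should count each pre-cue exit followed by a return with no reward-port entry, count premature entries separately, and express both per trial. Entries stay because they can detect a sex difference that withdrawals do not.

Extreme values need identical treatment in both measures, since capping withdrawals alone could exaggerate their advantage. Any division by hold length should also be settled beforehand. A boundary at 4 s is reasonable, though pooling may serve equally well. The absolute gap is greater at long holds, which also offer more opportunity to leave, and males alone show no detectable gap at short ones.

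**3. What may the group conclude from its new cohort?**

It should standardize the exposure effect on each measure and estimate the difference between those effects, for example with a confidence interval obtained by resampling whole litters. Finding significance for withdrawals alone is insufficient. If withdrawals distinguish the groups clearly better, the report should say so. Otherwise, it should present both without ranking their sensitivity.

Reading the events as impulsivity would take support from video or activity measurements, because unsteady animals might also slip in and out. The group should therefore register “hold breaks” and “premature entries” as its two main outcomes and publish both.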